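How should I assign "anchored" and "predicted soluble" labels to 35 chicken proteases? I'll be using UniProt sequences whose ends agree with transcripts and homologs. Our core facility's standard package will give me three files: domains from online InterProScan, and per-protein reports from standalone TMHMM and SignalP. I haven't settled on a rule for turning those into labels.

With well-known sequences, first ask whether "nothing found" means that anything was actually run. InterProScan's website, circa 2013, could leave helices out when it recognised a UniProt sequence, probably by returning stored matches that excluded licensed tools. Membrane proteins could then be mislabelled as soluble.

For that to affect you, your helix calls would have to pass through InterProScan. Yours come from standalone TMHMM, which calculates from the residues whether or not the protein is in a database. Your sequences are also complete, so its negatives can be read normally.

Join the three files by accession. Use SignalP to discount N-terminal helices that are cleaved signal peptides, label proteins with a remaining helix "anchored", and label the rest "predicted soluble".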